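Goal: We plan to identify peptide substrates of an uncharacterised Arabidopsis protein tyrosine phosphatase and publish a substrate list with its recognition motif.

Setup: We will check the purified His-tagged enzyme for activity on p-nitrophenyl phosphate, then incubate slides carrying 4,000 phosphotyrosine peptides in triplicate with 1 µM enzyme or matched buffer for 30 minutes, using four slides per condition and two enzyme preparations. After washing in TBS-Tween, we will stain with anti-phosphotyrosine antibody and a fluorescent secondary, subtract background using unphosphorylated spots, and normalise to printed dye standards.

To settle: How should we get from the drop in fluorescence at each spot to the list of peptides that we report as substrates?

A spot will dim whenever the antibody finds less phosphotyrosine, whether the phosphate has gone or is merely covered. Our matched buffer slides account for spontaneous loss and, through a ratio for each peptide, for most of the antibody's sequence preference. Replicate spots, slides and dye standards should handle printing and scanning variation. None of these separates cleavage from covering.

With a fast phosphatase used in trace amounts, that distinction hardly matters. We are applying an uncharacterised protein at 1 µM, probably in large excess over the printed peptide, and activity on p-nitrophenyl phosphate says little about how quickly it turns over peptides. It could bind some sequences without cleaving them, remain through a mild TBS-Tween wash and block the antibody. That loss would be sequence specific and would repeat with both preparations, so we could publish a convincing motif that describes binding alone. We cannot say this is likely, but nothing in our design would reveal it.

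A catalytic cysteine mutant would not settle the matter, because such mutants can trap true substrates and mask the very spots we want. Vanadate is ambiguous too, since occupying the active site can prevent both binding and cleavage. Removing the protein is more direct, as masking should reverse while dephosphorylation will not.

The high dose also means that, if the enzyme is fast, good and mediocre substrates may both be exhausted within 30 minutes. We should therefore avoid reading the size of a drop as catalytic efficiency.

We will add a denaturing SDS wash to both enzyme and buffer slides before staining, provided the peptides are covalently attached. For peptides well above background on buffer slides, we will average the triplicates, calculate fractional loss and test it with slides as the replicates. Candidates must lose at least half their signal with both preparations and pass a 5% false discovery rate, and we will derive the motif against all detectable peptides on the array. We will then measure phosphate release in solution for about twenty peptides spanning strong hits, weak hits and negatives. If those agree, we can report the list as in vitro peptide substrates with good confidence.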